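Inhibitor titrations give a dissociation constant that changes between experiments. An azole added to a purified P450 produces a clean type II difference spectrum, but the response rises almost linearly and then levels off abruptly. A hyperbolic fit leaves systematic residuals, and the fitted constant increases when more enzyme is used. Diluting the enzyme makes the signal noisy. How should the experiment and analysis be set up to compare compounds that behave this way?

This is tight binding: Kd is near or below the enzyme concentration, so most added azole is bound and a hyperbola largely reports how much enzyme is present. Fit the quadratic equation instead:

ΔA = ΔAmax × [(E + L + Kd) − √((E + L + Kd)² − 4EL)] / (2E)

Here E and L are total enzyme and ligand concentrations.

- Use a 5 or 10 cm cell with 0.1 to 0.2 µM enzyme to preserve signal, averaging scans and measuring peak minus trough.
- Collect 15 to 20 points, clustered around the bend, which holds the affinity information. Let each equilibrate, correct for dilution, and keep solvent matched and below 1%.
- Fit two or three enzyme concentrations globally with a shared Kd. Determine the binding site concentration from the breakpoint of a concentrated titration.
- Inspect the confidence intervals. If Kd is below roughly a tenth of E, it becomes poorly defined, and if the interval reaches zero, report only an upper limit.

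For compounds that remain too tight, compete them against a weaker ligand of known Kd, ideally a type I substrate, and fit a competition model that includes depletion. This shifts the apparent affinities into a range where you can rank them.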